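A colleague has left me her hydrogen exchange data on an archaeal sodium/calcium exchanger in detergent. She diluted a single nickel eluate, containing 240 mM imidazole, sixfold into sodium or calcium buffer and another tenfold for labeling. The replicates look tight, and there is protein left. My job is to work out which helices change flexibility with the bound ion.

Uptake reflects how each protein state responds to its whole buffer, so a shared additive need not subtract out. Imidazole, for example, can make the serotonin transporter exchange more in potassium without appreciably doing so in sodium. That proves nothing about my exchanger, so I'll test both states.

I'll dialyze into each ion buffer, then label with and without pH-matched imidazole, using 40 mM for equilibration and 4 mM for labeling. Any shift in calcium-minus-sodium uptake beyond replicate error on add-back is bias. Only the difference remaining without imidazole counts as the ions' doing.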